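A detector responds to a particular feature, and members of a class that lack the feature are reported as missing.

Vesicles from mouse B cells, for example, are often verified by blotting for one surface protein. When the cells receive interleukin-4 alone, CD9 is reliably detected but CD63 and CD81 are not, for unknown reasons. A CD81 blot can thus reject a preparation that contains vesicles.

Likewise, standard software for measuring repetitive DNA searches for scattered elements and short repeating units. Long tandem arrays fit neither description, so the total can look reasonable while falling far short. The two cases share no mechanism, but in each the test is narrower than the claim.

Worked case

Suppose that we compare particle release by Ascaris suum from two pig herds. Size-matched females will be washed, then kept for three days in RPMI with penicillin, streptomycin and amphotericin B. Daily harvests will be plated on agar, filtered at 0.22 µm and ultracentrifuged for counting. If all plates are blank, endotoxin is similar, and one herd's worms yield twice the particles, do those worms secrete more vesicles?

Ruling out a bacterial explanation here depends on two traits, colony formation and lipopolysaccharide, and an organism showing neither leaves no trace. The plate resembles the single-marker blot, and adding the endotoxin assay still leaves a gap, just as the two repeat searches do. Mycoplasma falls into it. If one herd's worms carry more, bacterial particles could be read as greater secretion. Whether that could explain a doubling is unknown, so the result establishes only a difference in particles.

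Better detection alone will not supply clean material. Mycoplasma can withstand washing and these three drugs, pass the filter and pellet with vesicles. For both groups, add 10 µg/mL ciprofloxacin to four 15-minute and three one-hour washes at 37 °C, then maintain 5 µg/mL at each daily medium change. Because this regimen rests on limited evidence, verify every day's harvest by mycoplasma PCR or luminescence assay, and compare only those that also pass plating.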